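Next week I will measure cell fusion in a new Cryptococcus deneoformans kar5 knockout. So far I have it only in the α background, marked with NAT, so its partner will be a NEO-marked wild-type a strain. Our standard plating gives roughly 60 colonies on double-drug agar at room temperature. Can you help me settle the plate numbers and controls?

Budget for only 15 to 20 colonies at your standard plating, and book a microscope. Karyogamy often comes early in this species, and blocking it appears to keep many fused cells from growing out, even though dikaryons can form. Neither a wild-type partner nor room temperature can be relied on to prevent this, so plates alone could suggest a fusion defect that does not exist.

Pilot your usual inoculum alongside one four times larger, with drug-free dilutions for totals. Include a wild-type cross, and add a two-mutant cross when available. Relative recovery, R, is the mutant's dilution-corrected ratio of double-resistant to total colonies, divided by the control's.

For fusion itself, make the a parent fluorescent. After 24 hours, inspect about 100 tube-connected pairs per cross. F is the proportion sharing fluorescence, relative to the control. Report F as fusion and, if pairing is equally frequent, R/F as approximate outgrowth.

My forecast rests on few strain backgrounds. Check karyogamy timing in yours by labeling parental nuclei in different colors and seeking both colors within one nucleus in early products.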